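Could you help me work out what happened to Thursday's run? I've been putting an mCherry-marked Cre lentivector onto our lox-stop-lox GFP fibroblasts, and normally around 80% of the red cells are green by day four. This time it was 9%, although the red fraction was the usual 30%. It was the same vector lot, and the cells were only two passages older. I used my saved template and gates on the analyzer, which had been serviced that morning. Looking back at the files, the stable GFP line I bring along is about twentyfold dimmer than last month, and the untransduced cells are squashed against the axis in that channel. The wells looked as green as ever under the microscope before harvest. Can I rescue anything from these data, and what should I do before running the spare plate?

Your Cre almost certainly worked, and the analyzer lost sensitivity in the GFP channel. The stable line and the negatives both dropped, so most green cells simply fell below your saved gate.

Most likely the service changed the detector voltage or gain, or the template loaded without your usual settings. Next would be a wrong or badly seated filter, then blue laser alignment or delay. Compare the voltages stored in Thursday's files with last month's, and restore them if they differ. If they match, check the GFP filter (usually around 530/30) and run QC beads. Weak or broad peaks across the blue channels mean calling the engineer back.

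To rescue the data, use a biexponential display, gate on red cells and redraw the GFP gate against Thursday's untransduced sample. If a distinct green population appears and the stable line separates fully, the percentage is usable, though intensities aren't comparable with earlier runs. If they overlap, treat it as a lower bound, because rescaling won't restore lost resolution.

Before harvesting the spare plate, confirm that the stable line and untransduced cells are back near their old positions, then redo any compensation. If the repair will take days, use another analyzer, or fix the harvested cells and controls in 2% formaldehyde for 15 minutes, wash and refrigerate in the dark. Tell the facility too, since other runs may be affected.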